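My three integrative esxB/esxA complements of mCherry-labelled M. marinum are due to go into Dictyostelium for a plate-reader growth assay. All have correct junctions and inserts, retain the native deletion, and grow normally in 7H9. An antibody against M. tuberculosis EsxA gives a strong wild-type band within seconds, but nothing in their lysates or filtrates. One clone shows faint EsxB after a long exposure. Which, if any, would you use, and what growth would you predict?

A western's detection limit can lie above the amount of EsxA that these bacteria appear to need for intracellular growth. Your wild-type band says little about sensitivity to small amounts, especially with an antibody raised against another species' protein. I would use all three clones and tentatively predict roughly wild-type growth for each. The faint EsxB is encouraging because the proteins are coexpressed, but the other two qualify on genotype anyway.

Commit now to reporting all three. Infect beside wild type and the deletion mutant at matched loads, and read mCherry for 72 hours at 25°C in three or more independent runs. Convert each final reading to fold change from the start, then work out (complement − mutant)/(wild type − mutant) per run. Scores reliably above zero and close to one mean that complementation worked.

Direct evidence is slight, and some bandless clones may fail. If yours do, check the lipid PDIM by thin-layer chromatography. Either way, describe EsxA as below detection, and dilute wild-type lysate to estimate that limit.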